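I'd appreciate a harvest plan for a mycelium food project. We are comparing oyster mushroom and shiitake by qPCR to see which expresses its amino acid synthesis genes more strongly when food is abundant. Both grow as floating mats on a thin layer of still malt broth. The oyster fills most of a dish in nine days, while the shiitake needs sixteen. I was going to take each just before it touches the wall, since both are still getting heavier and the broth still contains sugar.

By then you could be comparing two different responses to nitrogen shortage. Mats can grow heavier after free amino acids are gone, even with sugar to spare, so let a broth assay decide the date.

Fix the broth batch and depth, and reserve an uninoculated portion. For each mushroom, sample pilot dishes from roughly 10% to 80% coverage, calculated as the square of mat width over dish width. Remove hyphae and protein, then run ninhydrin against glycine standards, remembering that ammonium also reacts. Divide each result by that of the reserved broth.

Schedule each species for a size at which at least half remains. Look first near 20% coverage, or 45% of the dish width, although that guide is unverified for mushrooms in malt. Should another nutrient disappear sooner, follow it instead.

At the real harvest, freeze and test broth from every dish. Keep mats within a window chosen in advance, such as the plausible but untested 40–70% remaining, and pool them if tissue is scarce. Check that both species left similar concentrations, and report them beside the qPCR results.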